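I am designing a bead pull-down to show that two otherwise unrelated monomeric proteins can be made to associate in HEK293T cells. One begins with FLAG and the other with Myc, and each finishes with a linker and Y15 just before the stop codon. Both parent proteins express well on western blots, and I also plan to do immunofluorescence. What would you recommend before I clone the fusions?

Add an HA epitope after Y15 in both constructs, giving protein, linker, Y15, HA, stop. It looks redundant beside FLAG and Myc, but Y15 left at the extreme C-terminus can assemble weakly, and your beads could recover little partner despite good expression. Moving Y15 to the N-terminus with a short glycine linker is the other option, and is the usual default when that end is available.

Keep all fifteen residues, and do not assume that FLAG or Myc would serve as the tail. Nobody knows why HA helps, and the evidence is sparse, so run both layouts beside your original design with matched input bands.

Capture with anti-FLAG and blot for Myc. Include pairs lacking Y15 and pairs with a proline in the middle of the tag. Blot the pellet from your clearing spin as well, because assembled material can sediment before it reaches the beads.

Finally, smooth immunofluorescence would not contradict a specific pull-down. Visible puncta appear to depend on the cargo's own oligomerization, so your monomers may associate in clusters too small to see.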